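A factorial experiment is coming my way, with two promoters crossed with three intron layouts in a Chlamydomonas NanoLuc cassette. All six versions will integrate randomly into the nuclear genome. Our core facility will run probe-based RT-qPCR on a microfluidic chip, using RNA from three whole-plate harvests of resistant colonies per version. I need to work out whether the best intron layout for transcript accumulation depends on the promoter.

What goes into each harvest matters more than the chip. Whole plates often hold mainly non-expressers, and RT-qPCR on that material can show little difference between constructs with very different activities. I could end up dismissing both factors wrongly.

Because laboratories see such different expression rates, I need my own figures from 96 random clones per version, read against the parent in a luminometer. With six majorities, I can try whole plates, falling back on enrichment if activity separates the versions and mRNA doesn't. Even one minority means enriching all six, so that sample preparation stays uniform across the design.

For each version and replicate, I'll then screen about 160 colonies, subtract parental luminescence and normalise to chlorophyll fluorescence. The five strongest will be expanded, retested and combined at equal cell counts. The facility will get DNase-treated RNA, along with a request for parental and no-reverse-transcriptase controls.

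I'll fit promoter, layout and their interaction to ΔCq (transgene minus GBLP), converting contrasts with 2^(−ΔΔCq). I'll present those as effects among the most active clones and tabulate the six expressing fractions separately.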